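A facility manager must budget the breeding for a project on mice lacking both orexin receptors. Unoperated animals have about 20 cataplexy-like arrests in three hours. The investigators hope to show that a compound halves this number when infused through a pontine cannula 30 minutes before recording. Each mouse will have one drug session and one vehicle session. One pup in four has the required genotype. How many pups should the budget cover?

Budgets usually start from the unoperated rate with a modest surgical discount, which misses that pontine cannulation and vehicle infusion can eliminate roughly nineteen arrests in twenty.

**1. What control count belongs in the budget?**

Use 5% of 20, or one arrest per session, with 0.4 and 2 as alternative scenarios. A value near baseline would suit intraperitoneal dosing.

**2. How many pups does that imply?**

For 80% power at two-sided 5%, use n = 7.85 × [1/m + 1/(Rm)] / (ln R)². A vehicle count m of 1 and a rate ratio R of 0.5 require about 50 mice, hence 200 pups, before surgical losses and extra variability. Merely halving the baseline would have suggested five mice and 20 pups.

**3. Should the manager start breeding 200?**

No, a pilot should come first, since the 5% figure has little evidence behind it. Record before surgery, after recovery alone, and after vehicle. Then try raising the vehicle rate with unproven measures such as habituation or remote infusion, and budget from the rate achieved.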